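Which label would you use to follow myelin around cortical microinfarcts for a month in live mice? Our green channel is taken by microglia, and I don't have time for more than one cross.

I'd use spectral confocal reflectance microscopy (SCoRe), which shows compact myelin without a label or a cross. It works best in the top 100 µm or so of cortex, so place your infarcts to involve layer 1.

1. Let the cranial window settle for three to four weeks, then collect two baselines.
2. Use a confocal with a high-NA water objective and low-power 488, 561 and 633 nm light. Collect reflections in narrow bands centered on each line and sum them. Take 1 µm steps, acquiring microglial GFP sequentially.
3. Image the lesion border and a distant control field on days 1, 3 and 7, then weekly, using surface vessels to relocate them.
4. Level the window identically each time, since reflectance depends on angle and misses steeply running fibers.
5. Finish with MBP and neurofilament staining. Edema, blood and myelin decompaction can all reduce reflectance, so a vanished signal doesn't prove a sheath has gone. If nearby microglia dim too, suspect the optics.

For deeper lesions, or to identify new oligodendrocytes, I'd use a red reporter with two-photon imaging. Plp1-CreER with Ai14 gives bright tdTomato, but only fits your one-cross limit if you can get a breeder already carrying both alleles. A usual starting dose is 75 to 100 mg/kg tamoxifen daily for five days, less for sparse labeling, finishing three weeks before baseline. Cells formed later from unrecombined precursors stay dark, however, so following repair is better done with a constitutive line such as PLP-DsRed, provided its sheaths are bright enough in your hands. Avoid mT/mG, which turns recombined cells green.

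If neither line is available, inject an AAV expressing a membrane-targeted red protein from an MBP promoter during window surgery, accepting patchy labeling and some injection injury. Use two-photon for this too if you measure length, since sheaths that lose their axons can have thin, dim stretches that confocal may show as gaps.

Before ordering anything, try SCoRe on one of your existing windowed mice, ideally before and after an infarct, to check that the border stays readable.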